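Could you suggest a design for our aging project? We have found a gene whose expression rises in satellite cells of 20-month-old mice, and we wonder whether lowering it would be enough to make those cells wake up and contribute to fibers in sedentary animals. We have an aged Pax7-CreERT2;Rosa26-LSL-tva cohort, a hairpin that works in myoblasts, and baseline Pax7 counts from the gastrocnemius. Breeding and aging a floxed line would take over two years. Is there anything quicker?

Try concentrated RCASBP(A) through the tail vein. Its preference for dividing cells makes it look unsuitable, but repeated doses can reach a scorable number of satellite cells in undamaged adult muscle. Avoid a priming injury, which would wake the cells regardless of your hairpin.

Use separate targeting and scrambled stocks with U6-shRNA and CMV-mCherry. Wait three days after tamoxifen, then inject daily for three days. Confirm in a few animals that fibers are unlabeled at 72 hours. Three weeks after dosing, fix the muscle immediately and stain for laminin with Pax7 or MyoD.

Compare the MyoD+ share of labeled single cells and the ratio of labeled fibers to labeled single cells, mouse by mouse. Increases indicate activation among the cells you reached. Adult controls should be over 95% Pax7+ and under 5% MyoD+, but establish your own aged baseline.

Support is limited and labs have had mixed success, so pilot this before committing the cohort. Measure how many Pax7+ cells become labeled, include TVA-negative mice, and give EdU during dosing to detect bias toward dividing cells.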